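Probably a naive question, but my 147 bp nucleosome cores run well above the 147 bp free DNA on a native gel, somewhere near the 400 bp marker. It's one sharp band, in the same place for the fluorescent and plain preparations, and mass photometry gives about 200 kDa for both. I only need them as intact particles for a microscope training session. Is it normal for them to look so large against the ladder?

Yes, that's completely normal. A 147 bp core commonly runs around the 300 to 500 bp markers on native polyacrylamide, with the exact position depending on the gel percentage and buffer. The histones neutralise part of the DNA's charge and make a bulkier particle, so it moves more slowly than free DNA. The ladder is therefore only a landmark and can't tell you the particle's size.

Your mass photometry is the better measure, and 200 kDa is just right for an octamer of about 109 kDa plus about 91 kDa of DNA. Together with one sharp band in the same place for both preparations, that's good evidence of intact cores, so go ahead and use them.

For the training session, keep the stock concentrated on ice and dilute just before loading, since nucleosomes can fall apart at picomolar concentrations. If you're imaging single molecules, use a low salt buffer with about 0.1 mg/mL BSA and add roughly 10 nM of your plain cores to help keep the fluorescent ones intact.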